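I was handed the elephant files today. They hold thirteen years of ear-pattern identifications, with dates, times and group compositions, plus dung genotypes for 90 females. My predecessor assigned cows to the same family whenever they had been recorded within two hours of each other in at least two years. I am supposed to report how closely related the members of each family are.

Those links never lapse, so slowly merging families could look like one, with no single bridge to spot. I need annual networks first. I'll score pairs as twice their days together divided by their summed sighting days, flag modularity above roughly 0.3, and tally each subset's days together and apart. A lasting climb to near-constant company means I keep the original families and date the merger. Fluctuation means one family with labelled modules. That distinction has no validated cutoff, so I'll calculate relatedness both ways. Thinly sampled years won't prove cohesion.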